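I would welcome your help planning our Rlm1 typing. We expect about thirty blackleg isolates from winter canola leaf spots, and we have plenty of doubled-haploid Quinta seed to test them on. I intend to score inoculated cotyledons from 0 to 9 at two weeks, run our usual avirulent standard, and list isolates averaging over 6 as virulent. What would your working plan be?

Add the homozygous Topas Rlm1 line and its susceptible parent, Topas DH16516, to your seed order. Rlm1 responds weakly in a doubled-haploid Quinta line, where avirulent isolates sometimes score 7 or more. Your cut-off would report those as resistance breakdown. Your standard could look perfect meanwhile, because the effect differs from one isolate to another.

1. Check every seed stock with several known avirulent isolates and a virulent one.
2. If you screen on Quinta, list its high scorers as undetermined.
3. Retest those on Quinta, Topas Rlm1 and DH16516 side by side, with eight seedlings per line and four wounds each.
4. At 14 days, require DH16516 to exceed 8. If it does not, repeat with fresh inoculum.
5. Read Topas Rlm1. Roughly 2–5 means avirulent, full disease (generally above 8) means virulent, and intermediate scores stay unresolved.

With enough Topas seed you can start there, since clear results on a validated single-gene line need no second background. Either way, list as virulent only the isolates that fully disease Topas Rlm1.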